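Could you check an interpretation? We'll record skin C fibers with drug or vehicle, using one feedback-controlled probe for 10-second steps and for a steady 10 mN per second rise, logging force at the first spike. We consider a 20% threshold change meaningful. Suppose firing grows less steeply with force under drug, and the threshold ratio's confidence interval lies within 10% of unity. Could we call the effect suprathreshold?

Your claim pairs a change in one measure with none in another, so I first asked whether the second could have hidden one. That happens when readings are rounded to widely spaced levels. Von Frey thresholds, for instance, can rise substantially between two filaments and leave the median untouched, making reduced firing look selective.

But such concealment needs gaps in the forces tested, and your probe passes through every force on its way up. Each fiber supplies its own unrounded threshold, and the interval you describe would exclude the shift you consider meaningful.

So yes, on that outcome, report that the drug reduces suprathreshold firing in C fibers with threshold preserved, and give the ratio and its interval.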